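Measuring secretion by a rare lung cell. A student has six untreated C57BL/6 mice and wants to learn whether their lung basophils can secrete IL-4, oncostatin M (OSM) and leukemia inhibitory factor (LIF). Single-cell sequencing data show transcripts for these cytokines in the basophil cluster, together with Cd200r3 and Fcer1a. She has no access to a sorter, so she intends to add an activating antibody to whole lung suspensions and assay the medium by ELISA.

She should choose the anti-FcεRIα antibody MAR-1. The sequencing makes anti-CD200R3 (Ba13) look equally promising, but at 1 µg/mL it can fail to release any of these cytokines from digested lung. MAR-1 elicits all three, even from naive mice, without IL-3 priming or IgE loading.

1. Incubate perfused, minced lungs in supplemented DMEM containing 1.6 mg/mL collagenase IV and 100 µg/mL DNase I for 45 minutes at 37°C, drawing the tissue through an 18-gauge needle at 30 minutes.
2. Filter at 70 µm, lyse red cells and seed one million cells per well in 200 µL of DMEM with serum.
3. Add MAR-1 at 1 µg/mL, matched isotype or medium alone.
4. Harvest after 3 hours. By 24 hours, spontaneous release has grown and LIF no longer stands above controls.

IL-4 exceeding the isotype value demonstrates activation, although assigning the cytokines firmly to basophils requires depletion or purification. Experience with these antibodies varies between laboratories, so she should include a few Ba13 wells to see whether the difference holds in her preparation.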